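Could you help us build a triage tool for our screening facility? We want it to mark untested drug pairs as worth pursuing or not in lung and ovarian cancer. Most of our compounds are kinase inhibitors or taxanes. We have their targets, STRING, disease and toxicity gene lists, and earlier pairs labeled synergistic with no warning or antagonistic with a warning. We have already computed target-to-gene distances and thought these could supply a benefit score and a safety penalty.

Replace the distances with propagation-based enrichment scores before building any decision rule. Raw shortest-path separation tends to place your desirable class nearer to toxicity genes as well as disease genes, so the proposed penalty would work against the pairs you want.

1. Build the network from STRING interactions scoring above 400. Combine each pair's targets into one seed set.
2. Give the seeds equal shares of p₀, normalize the adjacency matrix to obtain W, and update p ← 0.5Wp + 0.5p₀ until it stops changing.
3. Remove the seeds and order the remaining genes by probability. Retain those ahead of the elbow, where the curve departs most from its end-to-end line.
4. Run positive-tailed preranked enrichment for disease and toxicity sets separately, allowing 5–500 genes per set. Save the normalized scores.
5. Compare your labeled groups with rank-sum tests in both directions, treating lung and ovarian cancer separately. Synergistic pairs should lead on disease sets, and adverse pairs on general toxicity and liver injury. Cardiotoxicity and neurotoxicity may still be higher in good pairs, so inspect their overlap with disease genes.
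6. Using training folds only, select sets that differ in the expected direction and find cutoffs that maximize balanced accuracy. Values near 1.2 are plausible, but fit your own.
7. Assign +1 for a disease score above its cutoff and −1 for one below, swapping signs for toxicity. Take each category's mean and then the mean of both. Pursue pairs with positive totals.
8. Measure specificity on independent pairs for each cancer. Be prepared for roughly half of adverse pairs to slip through, and for a model to fail entirely in one cancer.

Present the output as a screening priority. Your labels mix efficacy with safety, and interaction warnings are often generic, so a positive call cannot establish tolerability. Validate again before extending the tool to other drug classes.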